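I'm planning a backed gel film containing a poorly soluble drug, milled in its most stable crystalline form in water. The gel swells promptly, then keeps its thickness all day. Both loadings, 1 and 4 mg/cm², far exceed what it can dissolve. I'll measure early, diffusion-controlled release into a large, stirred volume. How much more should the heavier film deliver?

Expect about twice the mass, for a reason that depends on your particles. Packing more insoluble drug into a persistent gel can backfire when the particles are amorphous. They probably supersaturate the gel and precipitate inside it, and released mass can actually drop.

Your stable crystals can only bring the surrounding fluid to saturation, so they cannot start that process. Excess solid, steady geometry and diffusion into a sink are the textbook conditions for Higuchi's model.

Use it as usual. Mass released at a given time scales approximately with the square root of loading, so quadrupling the load doubles the mass and halves the percentage, while undissolved drug remains.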